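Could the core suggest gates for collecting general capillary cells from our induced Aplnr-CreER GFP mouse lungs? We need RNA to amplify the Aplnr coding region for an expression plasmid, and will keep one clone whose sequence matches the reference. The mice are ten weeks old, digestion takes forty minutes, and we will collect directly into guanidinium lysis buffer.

RNA decay after sorting is the usual fear, but your collection buffer inactivates RNases.

You will be pooling cells under a label that extends beyond its intended target. Aplnr-CreER marks some arterial and venous endothelium, about 4% of labeled cells in tissue, so the sort is capillary-enriched. That misleads people when they attribute the pool's transcripts to capillaries alone.

Your product, however, is a clone checked against a reference. Venous cells may well reach the tube, but a correct coding sequence is the same whichever cell supplied it. We will use the ordinary gate of live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets and collect the whole population, with no further antibodies.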